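# Transient co-transfection can make a receptor-based cell sensor look far less sensitive than it is with an integrated receptor

In HEK-293T cells that sense angiotensin II through the G-protein-coupled receptor AT1R and a transcriptional reporter, sensitivity depends heavily on how the receptor gene is delivered. With both components transiently transfected, the concentration giving a half-maximal response (EC50) is over a hundred times higher than in a selected pool with the receptor stably integrated, even when the reporter stays transient. The pool reaches the subnanomolar physiological range, while the transient sensor misses it. The usual practice of judging a receptor-to-reporter sensor by its transient prototype can therefore lead you to reject a workable design or build an amplifier circuit you do not need.

Do not count on titrating the plasmids to close the gap. Their ratio affects reporter expression and fold induction, but how far it moves the EC50 isn't established. Strong induction at a high ligand dose does not tell you the EC50.

One possible reason for the gap is that plasmid copy number varies widely between transiently transfected cells, distorting receptor levels and background. Another is that selected cells carry more functional receptor on average.

Either way, integrate the receptor and measure EC50 in the selected pool before deciding on amplification. Sleeping Beauty transposition followed by about ten days of antibiotic selection is a workable route. You need not wait for clones, because nearly all the improvement in EC50 is already present in the pool. A stable clone without an amplifier appears to perform about as well as an amplified circuit. EC50 is not a detection limit, so judge the stable cells at the concentrations you need to detect.

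For this sensor, go straight to integration. Whether the gap extends to other receptors, response promoters or cell lines isn't established. In those systems, run full dose-response curves side by side on transiently co-transfected cells and a receptor-integrated pool, with the same transient reporter, total DNA, medium and timing. See whether the EC50s differ by more than run-to-run variation.

Transient assays at high ligand doses remain a workable first screen for responsive promoters and activating ligands. A transient dose-response curve is also the right measure of sensitivity if the final application is itself transient. Otherwise, integrate at least the receptor by default, and hold off on amplifying or abandoning the design until you have the pool's dose-response curve.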